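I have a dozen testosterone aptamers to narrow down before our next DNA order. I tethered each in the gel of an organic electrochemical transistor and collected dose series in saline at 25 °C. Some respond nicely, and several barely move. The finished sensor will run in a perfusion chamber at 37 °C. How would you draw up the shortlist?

Most people would keep the largest responders, but that ranking may not survive warming. Uncharged testosterone is visible only through the refolding it causes. A strand that is prefolded at 25 °C binds invisibly yet may signal at 37 °C, while today's best may fade or switch direction.

Repeat all twelve series at 30, 35 and 37 °C in your perfusion medium. Shortlist those with repeatable, dose-dependent changes at 37 °C, whether positive or negative. Calibrate there by fitting signed change S against concentration c with S = Smax·c/(K + c).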